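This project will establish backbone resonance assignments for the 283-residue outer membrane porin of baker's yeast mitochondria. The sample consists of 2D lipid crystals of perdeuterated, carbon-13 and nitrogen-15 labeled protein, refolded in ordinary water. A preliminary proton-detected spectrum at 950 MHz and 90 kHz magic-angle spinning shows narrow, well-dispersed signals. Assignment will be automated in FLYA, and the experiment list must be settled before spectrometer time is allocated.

The allocation will cover the six standard 3D spectra and one complete supplementary pair. Alone, the six may yield only a quarter of this sequence, probably because overlapping amides and similar carbon shifts make links ambiguous. One pair may roughly double coverage, with little return from further spectra.

We will acquire (H)CANH first, then estimate durations from short acquisitions. Sensitivity permitting, the supplement will be nonuniformly sampled 4D (H)COCANH and (H)(CO)CACONH. Failing that, it will be the nitrogen-linking 3D experiments (H)N(CA)(CO)NH and (H)N(CO)(CA)NH.

With these defined in its library, FLYA will run ten times with a population of 50, 15,000 iterations, and proton and heteronuclear tolerances of 0.07 and 0.4 ppm. Acceptance will require at least 80% agreement. Reported coverage will include only segments of two or more residues, each having at least two assigned backbone atoms.

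Because evidence for the projected gain is sparse, we will recalculate from peak-list subsets. Manual extension will begin when coverage stops rising, and every automated segment will be checked against the spectra.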